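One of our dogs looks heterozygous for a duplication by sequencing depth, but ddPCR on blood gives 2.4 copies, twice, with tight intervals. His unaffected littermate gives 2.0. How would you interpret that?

If the DNA wasn't fully digested, I'd suspect a true three-copy heterozygote being undercounted. Tandem copies on one fragment share a droplet and count once, and tight intervals won't reveal that bias.

Rerun both dogs after digesting with an enzyme that cuts between the copies but outside both amplicons. Use its own buffer and recommended temperature, and check cutting on a gel, since some enzymes may barely cut in QX200 EvaGreen Supermix at room temperature.

- If he rises to 3.0 while the littermate stays at 2.0, he has a heterozygous duplication with closely linked copies.
- If he stays at 2.4, try a second assay within the duplication, since a variant under a primer or probe can cause rain and undercounting.
- If both assays give 2.4, consider mosaicism or blood chimerism from a littermate, with about 40% of cells carrying it. Test hair roots or skin, and check whether sequencing depth is nearer 1.2 or 1.5 times normal.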